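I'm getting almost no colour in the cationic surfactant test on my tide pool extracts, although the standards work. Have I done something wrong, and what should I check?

Probably not. Cationics are often very low in seawater, and working standards suggest your reagents are fine. Check for masking and losses before reporting a nondetect.

1. Add a midrange standard to a finished extract. If you recover under about 70%, anionic surfactants, organic matter or salt are probably interfering. Rinse the loaded cartridge with pure water if you use SPE, and pass the methanolic extract through an anion exchanger. If you use both C18 and carbon cartridges, assay their eluates separately, because anionics from the C18 can mask cationics from the carbon.
2. If that spike works, spike tide pool water and extract it. Poor recovery means losses, usually to bottles, filters or sorbent. Rinse the bottle with methanol, extract the filter, and elute with methanol containing 2% formic acid, evaporating before the assay.
3. If both spikes recover, report below the detection limit, or concentrate five times more water.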